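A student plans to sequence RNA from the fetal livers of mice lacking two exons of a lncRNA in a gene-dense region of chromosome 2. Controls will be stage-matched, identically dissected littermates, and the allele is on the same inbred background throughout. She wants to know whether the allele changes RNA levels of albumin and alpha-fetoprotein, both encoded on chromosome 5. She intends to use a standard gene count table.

A gene count pools the reads overlapping a gene, wherever on that chromosome their transcripts began.

Question 1: When does this make a deletion experiment misleading?

Answer: It can mislead when the measured gene is close enough for a transcript from the edited region to run into it. In mouse embryos with two Hotair exons removed, a normally short RNA extends to the divergent neighbor Hoxc11. Anyone interpreting a neighbor's change as lost regulation should therefore first inspect both strands across the interval, in both genotypes. An extension reaching that neighbor would be a candidate cause of the change.

Question 2: Does the student need that inspection to answer her question?

Answer: She does not. Her deletion is on chromosome 2 and her genes are on chromosome 5. A polymerase continuing past the deletion cannot travel onto another chromosome, so the counts measure those genes in the ordinary way. The allele might influence them through the missing RNA, a missing DNA element or an altered neighbor. Each route would still be an effect of the allele, which is what she is asking about.

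Question 3: How should she carry out and report the analysis?

Answer: She should confirm the genotypes, collect several embryos of each across litters, and balance genotypes across library batches. Her design already controls stage, dissection and genetic background. Next, she should align the reads, count unique alignments per gene, and verify that the deleted exons have signal only in controls, if liver expresses them. She should then give the raw counts to a standard package such as DESeq2, which normalizes for library size, and test genotype with litter included in the model. Finally, she should report each gene's fold change, confidence interval and adjusted P value as the effect of this allele in fetal liver.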